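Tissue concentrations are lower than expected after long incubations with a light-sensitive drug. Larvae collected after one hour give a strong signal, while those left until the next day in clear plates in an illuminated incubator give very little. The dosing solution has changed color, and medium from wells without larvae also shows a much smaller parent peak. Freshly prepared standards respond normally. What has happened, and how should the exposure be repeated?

The drug has almost certainly photodegraded in the bath. Loss of parent from wells without larvae shows that the fish aren't needed for the loss, the color change points to a chemical reaction, and normal fresh standards clear the instrument. As the bath concentration fell, the larvae eliminated what they had taken up, so the overnight values don't represent exposure at the nominal dose.

Repeat with fresh solution from a protected stock, prepared in amber vials under dim light. Wrap the plates in foil and keep collection, extraction and autosampler vials protected too. Give vehicle controls identical lighting, since darkness changes larval activity and circadian rhythms. If you need a light cycle, use a filter that blocks the wavelengths the drug absorbs, or expose during the dark phase.

Before using more fish, incubate wrapped and unwrapped medium side by side, sampling at 0, 1, 4, 8 and 24 hours. Include a wrapped glass vial. If wrapping preserves the parent, light is confirmed. If both wrapped samples still decline, suspect oxidation or hydrolysis as well, and check the pH and buffer the medium. Loss in wrapped plastic but not glass indicates adsorption, so switch to glass.

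For the exposure itself, collect at least three larval pools at 1, 4 and 24 hours, with matching medium samples and wells without fish. Rinse the larvae quickly in cold medium and freeze them immediately. Aim to keep the bath within 20% of its starting concentration. If shielding isn't enough, renew it at intervals set by your stability test, or fall back on a short exposure and report measured concentrations. If tissue levels still fall in a stable bath, look at metabolism.

Treat any toxicity or behavioral results from the original overnight plates cautiously, because photoproducts can have activity of their own.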